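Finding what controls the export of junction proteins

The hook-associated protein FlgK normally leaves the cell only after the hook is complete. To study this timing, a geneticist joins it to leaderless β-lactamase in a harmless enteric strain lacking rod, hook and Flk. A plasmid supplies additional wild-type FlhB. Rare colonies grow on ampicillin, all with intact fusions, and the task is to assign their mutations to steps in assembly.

Calling every colony a timing mutant could misclassify about half, although that share is uncertain and needs checking for each reporter. Extra FlhB conceals the usual mutants and thereby enriches secY (prl) alleles, which admit leaderless proteins to Sec.

Knock out fliP in each isolate and repeat the ampicillin test. Continued growth calls for sequencing secY. Loss of growth calls for sequencing the original isolate's fliP, fliQ and fliR. Partial damage to this pore can let FliK throw the switch with nothing assembled, so even FliK-dependent isolates need not represent an assembly step.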